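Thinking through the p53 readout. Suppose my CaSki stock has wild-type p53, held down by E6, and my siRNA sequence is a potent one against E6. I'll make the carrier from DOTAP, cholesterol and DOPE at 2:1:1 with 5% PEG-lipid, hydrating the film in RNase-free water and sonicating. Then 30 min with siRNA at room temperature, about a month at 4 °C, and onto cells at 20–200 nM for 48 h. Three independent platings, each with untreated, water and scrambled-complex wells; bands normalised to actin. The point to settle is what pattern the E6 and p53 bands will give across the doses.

The two bands report steady-state protein levels. In CaSki cells, E6 recruits E6AP to mark p53 for degradation, so lowering E6 lengthens the life of p53 and lets it accumulate. Both proteins turn over quickly enough for 48 hours to reveal this.

One concern is that a month in the refrigerator could let the complexes aggregate or release their siRNA. To erase the pattern, storage would have to remove most of the activity, since a potent sequence is being supplied at up to 200 nM. That is unlikely. DOTAP carries a permanent positive charge and holds siRNA through many electrostatic contacts, cholesterol stabilises the bilayer, and the PEG coat opposes aggregation. Cold, RNase-free water also favours RNA survival and slow lipid hydrolysis. Modest losses, like any reduction in uptake caused by PEG, would shift the response towards higher doses without changing its direction.

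A second concern is that p53 also responds to cell stress, and cationic lipid can cause stress at the top doses. If there were no silencing at all, any such rise should appear equally with scrambled complexes at the same lipid dose, without a selective loss of E6. The scrambled wells therefore distinguish this possibility, provided that they match the dose and storage history. Continuing E6-driven degradation should also keep a nonspecific rise small compared with that from effective knockdown.

The expected pattern is an E6 band that weakens and a p53 band that strengthens, relative to actin, as the dose rises from 20 to 200 nM. The change may be modest at 20 nM and may level off at the upper doses as silencing saturates. Untreated, water and scrambled wells should retain similar E6 and faint p53, with at most a slight p53 increase at the highest scrambled dose.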